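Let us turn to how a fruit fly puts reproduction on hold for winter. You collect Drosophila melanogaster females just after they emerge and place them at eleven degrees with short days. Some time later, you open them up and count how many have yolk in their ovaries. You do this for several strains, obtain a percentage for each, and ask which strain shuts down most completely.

Your answer depends on when you looked. You might expect arrest to deepen steadily, yet roughly half the females make yolk within two weeks. Yolk is scarcest around week three, and by weeks six to nine about half have it again, with the thermostat untouched. Deep arrest is a passing window, and its timing is not established for every strain. So dissect about forty females per strain, from four vials, at each of weeks zero, one, two, three, four, six and nine. Find each strain's lowest point before you rank them.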